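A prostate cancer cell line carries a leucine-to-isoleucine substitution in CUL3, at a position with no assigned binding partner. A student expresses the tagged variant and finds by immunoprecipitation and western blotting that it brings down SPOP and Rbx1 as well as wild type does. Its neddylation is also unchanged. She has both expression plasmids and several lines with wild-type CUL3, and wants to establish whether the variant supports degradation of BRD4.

Begin with what sets the intensity of a band. At steady state, substrate abundance is S = p/(b + k), where p is the synthesis rate, b is the rate constant for background loss and k is that for loss through this ligase. Roughly, k is proportional to the product of assembled ligase, substrate capture and ubiquitin transfer.

The student's blots address the first factor. Inferring k from them assumes that the other two are unchanged. Yet the scaffold can apparently influence capture by its adaptor, even through a mild, remote substitution, so k could be near zero. The procedure follows from this gap.

1. Measure the outcome. Compare normalized BRD4 with vector, wild type and variant at matched CUL3 and SPOP expression. Dividing the variant's effect by the wild-type effect gives (S_vector − S_variant)/(S_vector − S_wild-type). One means normal behavior and zero means no effect. Titrate to a nonsaturating dose that gives a clearly positive denominator.

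2. Measure capture, the crucial missing factor. Pull down SPOP in each condition and divide recovered BRD4 by recovered SPOP. Recovery depends on supply as well as affinity, and a failed ligase increases supply, so first equalize inputs by brief proteasome inhibition.

3. Locate the defect. Low recovery with normal assembly suggests poor capture. If both are normal but degradation fails, examine ubiquitin transfer.

4. Remove k in the original cells. Doing so raises S toward p/b only if k was appreciable. Deplete CUL3 and SPOP separately alongside the wild-type lines, and inhibit a degron-priming kinase if one is known. No rise despite effective perturbation, when controls respond, suggests prior inactivity.

5. Because p also affects S, measure mRNA, half-life and ubiquitination, with degron-mutant BRD4 as a negative control. Restore wild-type CUL3 to test causation.

Evidence for this mechanism is narrow and qualitative, so test each variant and substrate separately.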